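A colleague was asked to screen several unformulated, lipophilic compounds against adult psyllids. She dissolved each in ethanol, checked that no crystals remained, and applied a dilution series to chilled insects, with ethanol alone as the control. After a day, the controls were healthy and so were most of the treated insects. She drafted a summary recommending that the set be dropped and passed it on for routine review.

The handling was careful, but the recommendation is premature because the droplets contained no surfactant. An absence of crystals says nothing about how much compound entered the insect. A trace of nonionic surfactant, which probably helps material spread over and penetrate wax, can turn an apparently harmless treatment into a lethal one. The difference in potency may exceed an order of magnitude.

I recommend repeating the screen with 0.01% Tween-80 throughout, before any change of solvent or increase in dose.

She should first make a 1% solution from 100 µL of Tween-80 brought to 10 mL with absolute ethanol, then mix one part with 99 parts ethanol. This vehicle must serve for dissolving the compounds, making every dilution and treating the controls. Diluting with plain ethanol would reduce the surfactant along with the dose.

A suitable pilot covers 300, 100, 33, 11 and 3.7 ng, each delivered in 200 nL to a chilled adult's abdomen. Since ng per nL equals mg/mL, the strongest solution is 1.5 mg/mL. After centering the range on the response, she should run three cohorts with roughly ten insects per dose in each and score them at 24 hours.

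Provided fewer than 10% of vehicle controls die, she can adjust the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C), and fit the curves. Each LD50 should have its vehicle stated beside it.

These compounds may still prove inactive, as surfactant dependence has been documented for only a few insecticides and the best concentration is unknown. Any negative verdict therefore needs matched doses with and without Tween-80, each with its corresponding control. A response confined to the Tween-80 groups would show that the original formulation hid the activity. Failure in both would justify exploring other adjuvants or solvents, higher doses, synergists or injection.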